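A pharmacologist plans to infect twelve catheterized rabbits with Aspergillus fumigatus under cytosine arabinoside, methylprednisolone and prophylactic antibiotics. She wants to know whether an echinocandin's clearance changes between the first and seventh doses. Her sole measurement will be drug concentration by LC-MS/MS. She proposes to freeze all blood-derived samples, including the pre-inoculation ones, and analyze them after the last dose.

Question 1. When do rabbits like these need results read before inoculation?

They need them when galactomannan is the endpoint. Some, on anecdotal evidence, begin above an index of 3 and stay flat, making their response unreadable.

Question 2. Could that spoil her comparison?

No. She calculates clearance from drug concentrations alone, and those remain usable even in a rabbit with a high galactomannan baseline.

Question 3. What should she do?

She should keep her plan, analyze the frozen samples together, and compare first-dose and seventh-dose clearance within each rabbit.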